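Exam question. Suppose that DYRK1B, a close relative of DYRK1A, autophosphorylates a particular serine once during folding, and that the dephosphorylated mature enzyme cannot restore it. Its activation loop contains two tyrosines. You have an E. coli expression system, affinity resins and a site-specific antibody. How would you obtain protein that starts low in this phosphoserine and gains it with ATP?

Model answer. The reaction is available only briefly, so it must be postponed until after purification. However, conditions that postpone a late event can postpone its prerequisites as well, giving a product that is unmodified but unresponsive.

Cold is the natural way to postpone it, and the loop tyrosines are the candidate prerequisites. In DYRK1A, cold-expressed wild type gains no p-Ser97, probably because the necessary tyrosine phosphorylation is also suppressed. DYRK1B might likewise be wrongly judged impossible to assay, although this needs testing.

The DYRK1A solution is to express Y319E or Y319D at about 6 °C, so that cold keeps the serine unmodified while the acidic residue imitates phosphotyrosine. The corresponding Tyr321 mutants aggregate. For DYRK1B, I would replace each loop tyrosine separately with aspartate and glutamate, favouring the counterpart of Tyr319. I would compare expression temperatures, including 6 °C for 24 hours, and purify cold. I would then test each variant and wild type with and without 100 µM ATP for two hours at 37 °C, selecting one that is soluble, has a low baseline and gains signal.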